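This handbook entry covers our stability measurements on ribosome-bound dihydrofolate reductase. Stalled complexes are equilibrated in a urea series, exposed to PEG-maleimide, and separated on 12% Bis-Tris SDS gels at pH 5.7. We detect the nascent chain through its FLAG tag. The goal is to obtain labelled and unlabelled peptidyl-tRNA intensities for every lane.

Most people first copy one box straight across the blot. That can miss signal, because intermediate urea concentrations can make peptidyl-tRNA run lower, even after SDS treatment.

1. Run the series without PEG-maleimide to locate each band. Evidence comes from one protein, so measure your own shift.
2. Treat post-incubation aliquots with RNase A and load them alongside, since the effect requires tRNA.
3. Confirm that these align, which rules out reading the dip as cleavage or unfolding. Otherwise, check digestion, degradation and gel distortion.
4. Place boxes individually to capture each band.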